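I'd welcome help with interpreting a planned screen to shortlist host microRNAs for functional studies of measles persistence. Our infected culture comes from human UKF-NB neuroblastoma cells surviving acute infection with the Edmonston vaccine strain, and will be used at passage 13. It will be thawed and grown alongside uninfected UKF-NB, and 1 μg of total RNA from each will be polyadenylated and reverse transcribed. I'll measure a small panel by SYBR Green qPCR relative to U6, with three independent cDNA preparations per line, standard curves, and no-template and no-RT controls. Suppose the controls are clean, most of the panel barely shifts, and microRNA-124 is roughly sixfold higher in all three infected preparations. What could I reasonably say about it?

Let's follow the cells. Their ancestors survived acute infection, and they have since been passaged, frozen and thawed. Could we be measuring recovery from the freezer? Both lines share that stress, and it should subside within a couple of passages. If we harvest recovered cultures at similar density and lyse promptly, handling is unlikely to produce a selective sixfold change. Persistent measles normally survives freezing with its host, and a nucleoprotein stain would confirm that.

Could infection have lowered U6 instead? We would need a drop of about 2.6 cycles, which would make the whole panel appear to rise. Most of it barely moves, so we can dismiss that.

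Their history matters more for interpretation. Infection may have induced this neuronal microRNA, or spared cells already rich in it. Either is plausible, and either leaves it worth testing.

So we can say that microRNA-124 is about sixfold more abundant, relative to U6, in this persistently infected culture at passage 13 than in uninfected UKF-NB, and we should shortlist it. The three preparations show that the measurement is reproducible within one derived line. Whether the virus induces it, or it supports persistence, remains for the functional studies.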